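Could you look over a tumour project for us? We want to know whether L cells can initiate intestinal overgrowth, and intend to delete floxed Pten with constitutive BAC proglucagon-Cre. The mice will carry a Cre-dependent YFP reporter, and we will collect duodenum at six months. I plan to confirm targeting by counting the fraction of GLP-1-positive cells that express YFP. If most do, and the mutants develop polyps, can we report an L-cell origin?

That would not be enough. Your count measures how well Cre reaches L cells, but says nothing about its other targets. In mouse small intestine, this driver also labels GLP-1-negative mesenchymal cells in the lamina propria, even with no gene knocked out. Assume that Pten is at risk of deletion there.

1. Collect six-month-old duodenum from Cre-positive and Cre-negative littermates, all carrying the reporter and intact Pten. Newborn tissue would falsely reassure you, because the stromal label emerges after birth.

2. Stain for YFP and GLP-1, and give the lamina propria its own score. This is the most important change to your plan. YFP-positive, GLP-1-negative mesenchymal cells found in villus cores only with Cre demonstrate stromal targeting.

3. To characterise them, you can pair YFP with vimentin on one neighbouring section and with α-smooth muscle actin on another. Each marks only a subset, and some L cells express vimentin, so identify cells from their location, shape and GLP-1 staining together.

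4. Apply the same scoring to the mutants, including any polyps.

5. If stroma is labelled, check whether it expresses Pten. If it does, a sensible control is to delete Pten with an epithelium-restricted driver and see whether the phenotype is reproduced. That would support an epithelial origin, though it would not single out L cells.

The distinction matters for growth phenotypes. Removing both copies of Lkb1 with this driver produces large gastroduodenal polyps whose labelled cells lie mostly in connective tissue. Stromal loss is the likely cause of those polyps, but you cannot assume that Pten will behave the same way. The driver also reaches pancreatic α-cells and some brain neurons.

Keep your planned count as a measure of efficiency, add the villus-core scoring now, and describe any polyps as the result of deletion in the proglucagon-Cre lineage.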